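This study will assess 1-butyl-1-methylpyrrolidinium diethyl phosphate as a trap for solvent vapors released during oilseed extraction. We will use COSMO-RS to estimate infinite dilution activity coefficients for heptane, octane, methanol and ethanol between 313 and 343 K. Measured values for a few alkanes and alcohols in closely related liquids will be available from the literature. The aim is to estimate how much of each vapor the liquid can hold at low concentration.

We will first test BP-SVP-AM1, BP-TZVP and BP-TZVPD-FINE against measurements for two or three solutes per family in the closest available liquid. Defaulting to FINE is risky because, in the 1-ethyl analogue, it inflates these alkanes' coefficients about tenfold. There, inexpensive BP-SVP-AM1 is nearest, though low, while FINE suits small alcohols. That ordering is not established for our cation, and laboratories' results differ. With all values on the ion-pair mole-fraction basis, we will calculate the root mean square of ln(predicted/measured) and adopt the lowest-scoring level separately for alkanes and for alcohols.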